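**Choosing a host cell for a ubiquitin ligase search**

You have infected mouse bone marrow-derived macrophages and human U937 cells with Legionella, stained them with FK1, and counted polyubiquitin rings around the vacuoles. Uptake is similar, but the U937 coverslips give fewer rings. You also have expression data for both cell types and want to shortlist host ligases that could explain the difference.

A ring gets counted when the vacuole rim outshines its surroundings. Because FK1 also binds cytosolic polyubiquitin, bright cytosol can lower the count without any change in ligase activity. Confirm the difference before building a shortlist.

1. Examine wild-type and translocation-defective dotA infections in intact cells of both types, using identical, unsaturated settings. Both hosts are usually scorable, with roughly 55–80% of wild-type vacuoles positive. Labs disagree about masking in U937 cells, so check yours.
2. If the controls separate clearly, keep your counts and proceed.
3. If cytosol obscures the wild-type signal, record recruitment as not reliably assessed. Gently break both cell types in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. Pellet nuclei at low speed, spin the supernatant onto coated coverslips, fix, and stain.
4. Score at least 100 membrane-marker-positive vacuoles per replicate against a dotA threshold. Confirm that mouse scores survive handling and dotA stays negative.

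A gap that closes was probably masking. If it persists, consider timing, membrane damage, and loss of fragile vacuoles alongside your ligases.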